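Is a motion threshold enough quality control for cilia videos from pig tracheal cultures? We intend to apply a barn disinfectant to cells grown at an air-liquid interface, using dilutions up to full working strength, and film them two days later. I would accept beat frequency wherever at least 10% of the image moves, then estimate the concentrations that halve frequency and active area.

Add a survival measurement on those same cultures, since working strength might kill them. In human bronchial MucilAir treated with surfactants, largely dead tissue can still give a high active area or beat frequency. That hasn't been established for pig cells, but your threshold only tells you that something moves.

Save medium for lactate dehydrogenase (LDH) release before filming. Afterwards, wash, measure transepithelial resistance, run resazurin and fix for histology. Express viability as a percentage of vehicle controls and judge damage from the assays together, because a leaky barrier can belong to living tissue.

Next, graph each culture's frequency and area against its viability. Low area in a viable culture is ciliary impairment, so keep it. Where viability is poor yet the field clears your 10%, play the recording before you fit anything. If you see anchored cilia beating, describe them as survivors in a damaged epithelium and film extra fields when you can. If you see floating cells, debris or drift, leave those readings out of your estimates.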